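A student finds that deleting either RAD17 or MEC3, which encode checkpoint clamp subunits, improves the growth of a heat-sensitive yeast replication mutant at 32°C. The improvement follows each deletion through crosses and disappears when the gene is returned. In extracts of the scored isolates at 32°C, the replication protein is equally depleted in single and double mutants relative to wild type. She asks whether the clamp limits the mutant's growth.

Question 1: When would such a rescue be misleading?

It would mislead if the double mutants had regained the unstable protein, perhaps through suppressors, which can arise separately in independent isolates.

Question 2: Does that concern apply to her strains?

No. Her extracts came from the scored isolates at the test temperature, and the protein was just as scarce in the doubles.

Question 3: What should she conclude?

She should accept the usual reading, which her crosses and complementation support, and propose that the clamp restricts growth when this protein is limiting.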